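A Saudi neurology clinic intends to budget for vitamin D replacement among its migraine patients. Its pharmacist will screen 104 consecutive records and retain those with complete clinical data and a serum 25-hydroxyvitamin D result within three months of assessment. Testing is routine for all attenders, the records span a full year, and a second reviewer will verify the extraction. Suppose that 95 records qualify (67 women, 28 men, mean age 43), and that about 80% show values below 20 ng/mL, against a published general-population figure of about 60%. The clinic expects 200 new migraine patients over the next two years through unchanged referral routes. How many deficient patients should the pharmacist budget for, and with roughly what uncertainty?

The comparison I care about is between the audited patients and the next 200. Women make up about 71% of the sample, and if they are more often deficient, that could explain some of the excess over the general population. Even a 20-point difference between the sexes would add only about four points relative to an evenly split group, though. More importantly, unchanged referral routes should bring a similar share of women, so that effect belongs in the forecast. The published 60% describes a different population and isn't needed for this budget.

I also wonder whether requiring a vitamin D result selects people already suspected of deficiency. Here testing is routine, the records cover every season, and only nine of 104 were excluded. With about 76 deficient patients among the 95, the overall rate would be 73% if none of those nine were deficient and 82% if all were. Even those extremes change the estimate only modestly.

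That leaves two sources of chance variation. The estimated prevalence has a standard error of about 4.1 percentage points, equivalent to eight patients in 200, and the new group will itself vary by about six patients. Combining these in quadrature gives a standard deviation of about ten.

I would budget for about 160 deficient patients over the two years, or 80 a year, with a rough 95% prediction range of 140 to 180. A contingency for 20 extra patients would cover the likely upper end.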